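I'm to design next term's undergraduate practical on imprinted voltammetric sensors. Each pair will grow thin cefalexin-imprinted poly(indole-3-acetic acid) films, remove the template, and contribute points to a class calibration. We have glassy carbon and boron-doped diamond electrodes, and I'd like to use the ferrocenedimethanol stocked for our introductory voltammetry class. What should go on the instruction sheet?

I need to order ferricyanide. Ferrocenedimethanol would look convincing at first, because the unextracted film suppresses it, just as it suppresses hexaammineruthenium and ferricyanide. Once the template is out, only ferricyanide is clearly hindered, and the other two show little or no response to rebinding. Students may object to an anion on an acidic film, so I'll explain that we choose by response, and that the reason for the difference is unsettled.

My sheet will have these steps.

1. Grow the film with five cycles at 100 mV/s in 1 mM indole-3-acetic acid, 0.5 mM cefalexin and 20 mM phosphate, pH 7.2–7.4. Scan from −1.6 to +1.6 V on diamond, or −1.0 to +1.2 V on glassy carbon, versus Ag/AgCl. Make control films without cefalexin.
2. Extract in 2 mL of stirred 0.1 M NaOH for 30 minutes.
3. Measure I₀ in 10 mM ferricyanide in 20 mM phosphate by differential pulse voltammetry, from +0.55 to −0.30 V, with −100 mV, 50 ms pulses at 20 mV/s.
4. Incubate in 2 mL of stirred aqueous cefalexin, 10–1000 nM, for 30 minutes, then measure I the same way.
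5. Plot S = (I₀ − I)/I₀ against log concentration for both films.

Both soaks are at room temperature, with 10 mL ultrapure water rinses between steps. I must allow one new film per point, since re-extracted films are unreliable.

Demonstrators should expect drops of about a quarter to two-thirds on imprinted films, and a tenth to a third on controls. The two slopes are almost the same on glassy carbon but about threefold apart on diamond. I want students to judge imprinting against the control, so I'll write the practical around ferricyanide on diamond.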